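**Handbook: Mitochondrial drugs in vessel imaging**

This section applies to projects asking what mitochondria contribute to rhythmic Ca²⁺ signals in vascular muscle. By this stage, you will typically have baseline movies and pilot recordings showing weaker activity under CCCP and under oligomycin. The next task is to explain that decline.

Pair each inhibitor with a mitochondrial antioxidant before invoking ATP.

1. Run vehicle and both drugs with and without 10 µM MitoTEMPO, because oligomycin can imitate CCCP by producing reactive oxygen species (ROS).
2. Monitor total ROS alongside superoxide to establish whether they rise and whether MitoTEMPO prevents it.
3. Compare 1 − after/before between groups, since relief of oligomycin's inhibition alone indicates a distinct, oxidative contribution.
4. Assay ATP if suppression persists, because failed rescue does not prove depletion.
5. Recheck each new preparation, as published findings conflict.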